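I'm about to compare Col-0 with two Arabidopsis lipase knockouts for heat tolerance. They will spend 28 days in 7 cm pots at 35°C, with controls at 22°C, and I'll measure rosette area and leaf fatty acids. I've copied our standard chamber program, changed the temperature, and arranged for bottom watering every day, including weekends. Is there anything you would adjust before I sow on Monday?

Yes, set the hot chamber to at least 80% relative humidity for the entire run. If your standard program uses 60%, all three lines could stall despite the watering, probably because their roots cannot match evaporation. That would tell you little about the knockouts, since Arabidopsis can grow vegetatively even at 36°C in humid air.

Before Monday, log conditions at plant height with the chamber at 35°C. If it cannot hold 80%, fit a humidifier or vented domes and remeasure the temperature. Pilot some Col-0 as well, because that minimum has no published humidity series behind it.

Give the seedlings seven days at 17°C before transfer. Set the 22°C controls near 57% humidity, so that both groups experience a vapor pressure deficit of about 1.1 kPa.

Check weekly for new leaves, and take expanded ones for fatty acids on day 28. Heated Col-0 should have much less 18:3 and 16:3 than its controls. If a knockout stops growing, repeat it at 35°C at two humidities before calling it heat sensitive, and report the humidity with your conclusion.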